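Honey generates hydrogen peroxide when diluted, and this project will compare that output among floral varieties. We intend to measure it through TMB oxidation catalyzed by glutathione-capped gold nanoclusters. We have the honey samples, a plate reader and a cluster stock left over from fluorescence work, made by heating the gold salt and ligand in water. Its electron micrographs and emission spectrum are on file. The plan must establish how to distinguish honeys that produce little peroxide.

**We will first replace the catalyst.** The existing stock formed at its natural pH of about 2. Clusters formed near pH 10 are expected to be about 30 times as active despite similar size and ligand content. Accepting the stock on its micrographs and emission could therefore leave weak honeys indistinguishable from blanks.

1. We will dilute 2.00 mL of fresh 20 mM HAuCl₄ with 14.72 mL water, then add 3.00 mL of 20 mM reduced glutathione in one quick portion.
2. While the mixture is still unheated, we will add 280 µL of 1 M NaOH. Heating will not begin until the measured pH is about 10. A small reference batch will receive no base.
3. Both batches will react for 24 hours at 70 °C and 500 rpm, free of ethanol and borohydride.
4. Each will undergo three exchanges into phosphate-buffered saline on 10 kDa filters (5,000 × g, 15 minutes), followed by 0.22 µm filtration.
5. We will match their gold concentrations and test them with TMB and 1 M peroxide at about pH 3. The alkaline condition applies only to growth, since the readout loses activity even at neutrality.
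6. Activity will be the initial linear rise in absorbance at 652 nm per minute, less that of wells without clusters. Early curvature will trigger a repeat at greater dilution. This rate alone will determine which batch we use.
7. We will then calibrate with peroxide standards and measure the diluted honeys under the same acidic conditions. Spiked samples will reveal interference, and catalase-treated samples will establish the background.

The expected gain rests on little evidence, and the best synthesis pH could lie above 10. If the batches differ only slightly, we will verify the pH and test a range of NaOH additions. The benefit may also shrink in honey, so we will measure the detection limit in that matrix before ranking varieties.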